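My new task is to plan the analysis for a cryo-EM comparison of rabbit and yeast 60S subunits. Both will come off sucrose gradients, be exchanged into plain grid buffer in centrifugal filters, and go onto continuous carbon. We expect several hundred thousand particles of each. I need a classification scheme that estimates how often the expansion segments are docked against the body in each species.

Having too few particles to classify would be the standard worry, but these numbers should be ample. What bothers me is that I'll be counting states of the outermost parts just after their solvent has been replaced. A substance carried along from purification may be guarding those parts against surfaces. Once it's gone, a classifier has no way to tell a piece dislodged by handling from one that moves naturally.

The substance we'd be discarding is sucrose. Human 60S subunits can aggregate without it, and with too little they can lose peripheral rRNA density despite carbon and a 2 Å core. The reason isn't established, and for rabbit or yeast I have only a suspicion. If it holds, I'll underestimate docking, and unequal damage could pass for a species difference.

The analysis therefore has to begin with a test of retained sucrose. I'll ask for each pool to be split, with half handled as planned. The other half will be diluted once, sixfold, to 12% sucrose, concentrated to about 2 µM, and diluted tenfold to 1.2% just before freezing. Since those amounts are borrowed from human subunits, we'll also screen nearby levels for aggregation and contrast.

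Within each species, I'll reconstruct equal numbers of particles and compare the maps at around 6 Å. If washing does harm, the segments should be stronger where sucrose was kept. In that case I'll count docked states only in the preparations that retained it.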